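A clean gene deletion is meant to tell us whether a bacterium can live without that gene. Sometimes no mutant survives although the gene is dispensable, possibly because the deleted DNA also helps express essential neighbours. Whenever we remove something that has two jobs, we risk exaggerating the job we had in mind.

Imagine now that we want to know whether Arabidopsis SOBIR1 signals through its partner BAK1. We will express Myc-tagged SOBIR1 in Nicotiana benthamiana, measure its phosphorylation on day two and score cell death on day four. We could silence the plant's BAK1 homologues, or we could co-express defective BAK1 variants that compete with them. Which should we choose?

Silencing is our deletion, and SOBIR1 is the neighbour that suffers, though the mechanism needn't be the same. Its protein level falls in silenced plants, perhaps because it loses a stabilising partner. That is a surprise, given that making SOBIR1 kinase-dead raises its level. Reduced death would mix receptor shortage with failed signalling, and we would be tempted to call it all signalling.

So choose the competitors. Use untagged BAK1 D416N, which lacks kinase activity, and C408Y, which keeps most of it but impairs immunity. Include wild-type BAK1 and a neutral control, starting each construct at an OD600 of 0.5. Verify that SOBIR1 abundance is comparable, and adjust the inoculum if it isn't. Then compare cell death, and divide each immunoprecipitated receptor band's phosphate stain by its protein stain.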